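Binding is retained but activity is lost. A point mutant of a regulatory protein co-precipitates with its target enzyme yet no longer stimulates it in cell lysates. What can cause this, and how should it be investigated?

The likeliest explanation is that binding and activation use different contacts, so the mutant docks but cannot shift the enzyme into its active state. It may instead bind more weakly, which a co-precipitation from overexpressing cells easily hides. Other possibilities are that it fails to recruit a substrate or cofactor, lacks an activating modification, or is partly misfolded and sticks nonspecifically.

The quickest discriminator is to titrate wild type and mutant against fixed enzyme, keeping the assay linear and checking soluble protein levels. Use lysate depleted of endogenous regulator if possible. Full stimulation at higher doses indicates weaker affinity or less active protein, whereas a low plateau suggests defective activation. Then add excess mutant to a half-maximal dose of wild type. Inhibition suggests it occupies the right site unproductively, while no effect points to weak, nonspecific or indirect binding.

Next, repeat with purified proteins, measuring affinity and checking folding by size exclusion and thermal shift. If wild type stimulates only in lysate, look for a missing factor or modification by comparing the two precipitates by mass spectrometry. If the difference persists with pure components, vary the substrate to separate effects on Km and kcat. If the regulator binds more than one region of the enzyme, compare wild type and mutant against enzyme lacking each region in turn, since one surviving contact can sustain co-precipitation after the activating one is lost.

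Finally, test a conservative substitution and a few neighbouring residues. A cluster of well-folded mutants that bind without stimulating is good evidence for an activation surface.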